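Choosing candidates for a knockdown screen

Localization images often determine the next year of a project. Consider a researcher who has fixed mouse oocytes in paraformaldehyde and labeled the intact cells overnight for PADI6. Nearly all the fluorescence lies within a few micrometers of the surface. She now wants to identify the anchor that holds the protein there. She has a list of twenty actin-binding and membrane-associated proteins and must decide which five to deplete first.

The candidates cannot be ranked until she knows that there is any anchoring to explain. PADI6, like the lattice protein MATER, normally extends throughout the cytoplasm. Overnight handling of paraformaldehyde-fixed whole oocytes can make it appear cortical, even when the night is spent in antibody-free buffer. Her screen could therefore spend months pursuing a pattern that arose after the cells died.

She should fix, permeabilize, and label a new collection within one day, using a one-hour primary incubation at room temperature. From unsaturated equatorial images, she then calculates R = mean cortical intensity / mean interior intensity, with the nucleus excluded. In germinal vesicle oocytes, R near one indicates an even distribution and removes the premise of the screen. Enrichment that persists, and also appears in cryosections or paraffin sections, would justify seeking an anchor.

Support for this timing effect is narrow, and experience across laboratories is inconsistent. Anyone in her position should also delay staining part of the collection overnight and see whether R climbs, which would identify an artifact.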